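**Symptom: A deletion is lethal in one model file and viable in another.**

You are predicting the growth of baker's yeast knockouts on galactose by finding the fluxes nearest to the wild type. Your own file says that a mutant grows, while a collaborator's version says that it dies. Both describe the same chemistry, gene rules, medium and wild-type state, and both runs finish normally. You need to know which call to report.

**Likely cause:** Look for equations that are multiples of each other across the files. Multiplying coefficients by θ divides the flux by θ, which reweights any objective summed over fluxes, including linear and quadratic MOMA. This can reverse a lethality call.

**Fix:** Recompute both predictions using turnover, in which θ cancels. With reversible reactions split, define tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ for each intracellular metabolite, where S holds coefficients and v fluxes. Minimize Σₘ|tₘ(mutant) − tₘ(wild type)| under Sv = 0, the bounds and the deletion. Equivalent files should now allow identical growth at the optimum.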